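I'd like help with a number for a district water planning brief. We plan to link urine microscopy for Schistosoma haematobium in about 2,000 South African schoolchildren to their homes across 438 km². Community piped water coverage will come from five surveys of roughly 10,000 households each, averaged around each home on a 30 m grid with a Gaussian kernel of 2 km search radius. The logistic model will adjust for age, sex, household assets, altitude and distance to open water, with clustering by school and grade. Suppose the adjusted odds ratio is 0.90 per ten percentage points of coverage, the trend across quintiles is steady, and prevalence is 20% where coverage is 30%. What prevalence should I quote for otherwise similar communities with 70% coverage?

The direct calculation gives about 14%. Going from 30% to 70% coverage is four ten-point steps, so the odds are multiplied by 0.90⁴, or 0.656. A prevalence of 20% means odds of 0.25, which fall to 0.164, equivalent to 14.1%.

Could the 2 km radius undo that? It would have to misrepresent badly the neighbourhood in which children encounter water. A couple of kilometres is a sensible scale for walking to streams and sharing contaminated sites. It also takes in roughly 300 households per survey at average density, enough for stable coverage estimates, while leaving room for contrasts across 438 km². Somewhat different radii would give closely correlated coverage values and probably similar slopes. Even an odds ratio of 0.88 or 0.92 would only move the answer to about 13% or 15%. The steady quintile trend also supports using a single slope.

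The calculation holds. Quote a predicted prevalence of about 14% at 70% coverage, six percentage points lower than at 30%, with the model's confidence interval.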